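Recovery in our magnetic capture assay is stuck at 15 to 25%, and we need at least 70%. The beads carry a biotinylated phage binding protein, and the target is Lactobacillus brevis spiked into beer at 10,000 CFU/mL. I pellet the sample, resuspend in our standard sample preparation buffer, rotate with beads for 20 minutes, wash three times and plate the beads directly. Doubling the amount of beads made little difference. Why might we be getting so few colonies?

My best bet is that you're capturing more than the plates show. L. brevis can form chains and clumps, and multivalent beads cross-link cells, so an aggregate holding many cells gives one colony. Extra beads wouldn't fix that. The other main candidates are losses in the initial spin, poor binding in your buffer and losses during washing.

One run should separate these. Plate the spiked beer, spin supernatant, resuspended pellet, unbound fraction, each wash and the beads on MRS. Include a no-bead tube to check survival in the buffer, and run cells spiked directly into buffer alongside.

If cells disappear from the unbound fraction but never turn up in the washes or on the beads, suspect aggregation and check by microscopy with a heavier spike. Pipette and vortex vigorously before plating, and try less protein per bead. Clumps may persist, so fall back on supernatant depletion, confirmed by qPCR on the beads.

If the resuspended pellet is already low, you're probably discarding cells, since the pellet is invisible at this density. Degas the beer, spin at 8,000 to 10,000 × g for 10 minutes and leave about 50 µL behind.

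If most cells stay unbound, check the buffer's recipe and its pH after resuspension. Residual beer can acidify it, EDTA disrupts binders that need metal ions, and some detergents interfere. EDTA might also remove a surface ligand, so if your buffer contains it, compare with cells never exposed to it. Try Tris-buffered saline at pH 7.4 with 0.1% BSA, with and without 1 mM calcium chloride, and capture for 45 to 60 minutes in about 200 µL. If only the beer sample fails, wash the pellet once first. If both fail, check bead loading and binding to this strain.

If the washes hold the cells, use one gentle wash and allow three minutes on the magnet. Whichever it is, incubate plates anaerobically at 30 °C for five to seven days, because beer-stressed cells can appear late.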